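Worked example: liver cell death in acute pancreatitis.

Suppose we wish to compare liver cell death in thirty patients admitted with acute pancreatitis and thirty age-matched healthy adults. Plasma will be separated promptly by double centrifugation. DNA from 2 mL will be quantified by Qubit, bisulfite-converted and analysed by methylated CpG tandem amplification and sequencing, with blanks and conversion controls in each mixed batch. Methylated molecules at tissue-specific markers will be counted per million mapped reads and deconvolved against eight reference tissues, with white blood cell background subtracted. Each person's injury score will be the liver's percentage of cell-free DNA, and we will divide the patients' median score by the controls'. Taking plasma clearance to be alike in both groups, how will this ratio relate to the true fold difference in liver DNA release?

Deconvolution reports each tissue's share of the cell-free DNA, so the liver's score depends on what every other tissue releases. In healthy plasma, most of that DNA comes from blood cells. Acute pancreatitis brings intense inflammation, with neutrophil activation and death as well as tissue necrosis, and total cell-free DNA commonly rises severalfold. The denominator therefore grows in the patients alone.

Subtracting white blood cell background does not correct this. It removes the faint signal that leukocytes give at liver markers, but their DNA remains in the total. Double centrifugation likewise removes intact cells, leaving DNA already released in the body.

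The ratio will therefore understate the true fold difference. With equal clearance, it is approximately the fold change in liver DNA divided by the fold change in total DNA. For illustration, a control with 5 ng/mL in total and a 2% liver share has 0.1 ng/mL of liver DNA. A patient with 25 ng/mL and 0.4 ng/mL from liver has four times the liver release, yet scores 1.6%. The ratio is 0.8, and real injury looks like a slight decrease.

We already have the measurement needed to fix this. We should multiply each person's liver fraction by their total DNA per mL of plasma, calculated from the Qubit reading, and compare the group medians of that concentration. This ratio estimates the fold difference in liver DNA release.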